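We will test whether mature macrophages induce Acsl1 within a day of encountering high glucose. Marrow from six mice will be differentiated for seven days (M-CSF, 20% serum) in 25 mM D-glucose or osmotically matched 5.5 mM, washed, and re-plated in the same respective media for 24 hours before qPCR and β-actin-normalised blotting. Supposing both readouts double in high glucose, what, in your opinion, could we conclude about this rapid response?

Let's follow a cell in the high-glucose arm. It meets 25 mM glucose as a marrow precursor and spends seven days dividing and differentiating in it. We then wash it, lift it and put it back into 25 mM glucose. When we harvest, it has had eight days of exposure, and at no point has it encountered high glucose for the first time as a mature macrophage.

Could the wash reset the clock? A few minutes in buffer will not erase accumulated Acsl1 protein or a differentiation history. Re-plating brings fresh serum and adhesion signals, but both arms receive those. For the doubling to represent a rapid response, the arms would have to be equal on day seven and diverge only afterwards. We have no measurement showing that, and a difference established during the preceding week is entirely plausible. Osmotic matching deals with tonicity but cannot tell us the timing.

We could therefore conclude that macrophages differentiated and maintained in high glucose have twice the Acsl1 mRNA and protein, but we could say nothing about induction within a day. To test that, we should differentiate the cells in 5.5 mM glucose, feeding often enough to avoid depletion, and let them settle after re-plating. We then split each mouse's cells between 25 mM glucose and the osmotically matched 5.5 mM medium, sampling at the switch and at 24 hours. A doubling in that comparison would support the rapid response.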